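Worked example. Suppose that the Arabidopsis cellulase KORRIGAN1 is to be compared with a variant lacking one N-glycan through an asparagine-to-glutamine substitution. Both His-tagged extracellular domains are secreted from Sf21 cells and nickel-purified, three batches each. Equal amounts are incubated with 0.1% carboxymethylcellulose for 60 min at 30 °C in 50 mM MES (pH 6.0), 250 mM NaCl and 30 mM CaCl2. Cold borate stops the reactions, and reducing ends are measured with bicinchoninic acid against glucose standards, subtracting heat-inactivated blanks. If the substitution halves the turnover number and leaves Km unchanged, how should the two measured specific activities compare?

I start from the rate law: velocity equals kcat times enzyme concentration times S/(Km + S). With equal enzyme, identical substrate and unchanged Km, halving kcat halves the initial rate, whether or not 0.1% carboxymethylcellulose is saturating. Each cleavage creates one reducing end, and any difference in colour yield between glucose and the products should cancel in the ratio. Protein also reduces copper in this assay, but the heat-inactivated blanks account for that.

Could the variant lose activity during the hour, exaggerating its defect? Glycans can stabilise proteins, so I should size that up. To pull the ratio from 0.5 to roughly 0.4, the variant would need a half-life of about 90 minutes while wild type stayed intact. Yet it lacks only one glycan, has passed secretory quality control, and has survived days in culture medium, typically near 27 °C and pH 6. An hour at 30 °C and pH 6.0 is hardly harsher, so substantial inactivation seems unlikely.

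I also wonder whether wild type could run short of cleavable bonds, compressing the difference. The substrate supplies roughly 4 mM glucose residues. Only some linkages are accessible, but bicinchoninic acid detects micromolar reducing ends, so the assay can work well before depletion matters. Nothing here suggests excessive digestion.

I therefore expect the variant's measured specific activity to be about half that of wild type, reflecting the twofold reduction in turnover number.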